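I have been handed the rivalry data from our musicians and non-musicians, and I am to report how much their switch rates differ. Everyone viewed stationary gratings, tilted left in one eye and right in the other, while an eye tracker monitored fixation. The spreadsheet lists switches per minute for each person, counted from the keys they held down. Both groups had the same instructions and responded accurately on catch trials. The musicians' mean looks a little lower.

A hasty write-up could wrongly call this gap an underestimate, just because rivalry and an eye tracker appear together. That warning belongs to rates inferred from optokinetic nystagmus. There, a detector can add false switches at a steady rate while missing a fraction of real ones, so slow switchers read too high, fast switchers read too low, and groups look more alike than they are.

Where did my counts come from? They came from the keys. Stationary gratings do not drive nystagmus, and the tracker only checked fixation. No eye movement detector contributed a single switch, so I have no detector slope or intercept to correct for. The catch trials also give me no reason to think that one group reports less carefully.

I will do the ordinary analysis. I will count transitions between different exclusive percepts, ignore returns to the same percept after a mixed period, and divide by viewing time. Then I will compare group means, with one rate per person, and give the difference in reported switch rate with its confidence interval, as measured.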